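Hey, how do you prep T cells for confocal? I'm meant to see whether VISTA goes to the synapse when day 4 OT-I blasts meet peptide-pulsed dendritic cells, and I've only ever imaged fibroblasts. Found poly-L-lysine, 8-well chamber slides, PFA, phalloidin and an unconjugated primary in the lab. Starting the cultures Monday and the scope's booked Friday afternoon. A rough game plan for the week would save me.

Keep the blasts dense all week, since they can lose surface VISTA within a day below about 3 million/mL. Let the T cells meet the DCs on the slide, then fix and stain them there. You'll need a fluorescent secondary, DAPI, mountant and a cell tracker dye. Sort out DCs now, since marrow cultures take about a week. Fresh splenic DCs or DC2.4 cells would fit your schedule.

1. On Monday, start OT-I splenocytes at 3 million/mL with 10 nM OVA peptide in complete RPMI with 50 µM 2-mercaptoethanol. Use 96-well plates, 200 µL per well.
2. On Wednesday, wash and reseed at 3 million/mL in 50 U/mL IL-2. The threshold is approximate, so try 5 million/mL too. Replace half the medium daily.
3. On Thursday, check viability and VISTA by flow with your primary. If VISTA is low at both densities, include fresh naive OT-I cells. Seed 50,000 DCs per poly-L-lysine-coated well.
4. Early Friday, pulse DCs with 1 µM peptide for an hour, leaving some unpulsed, and wash. Add 100,000 dye-labeled T cells, diluted at the last moment, for 15 to 30 minutes at 37°C.
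5. Fix in warm 4% PFA for 15 minutes, permeabilize in 0.1% Triton for five and block for 30. Stain for an hour with primary, then 45 minutes with secondary, phalloidin and DAPI. Wash gently, as conjugates detach far more easily than fibroblasts.

Take 63x z-stacks of actin-rich contacts. DCs can express VISTA too, so include each cell type alone and a secondary-only well. Proving that synaptic signal comes from the T cell would take tagged VISTA or knockout DCs.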